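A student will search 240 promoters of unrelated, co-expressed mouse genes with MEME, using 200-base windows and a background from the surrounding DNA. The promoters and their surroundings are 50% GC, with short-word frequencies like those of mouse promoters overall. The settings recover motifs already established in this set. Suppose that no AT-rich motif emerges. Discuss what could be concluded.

Faulty settings are the obvious concern, but these recover the established motifs.

The baseline is drawn from the sample's own neighbourhood. When such a baseline is biased towards the composition of a signal, that signal seems unexceptional and can be missed. Thus homeodomain sites can disappear in AT-rich olfactory receptor promoters under a local background, and reappear under a genome-wide one.

This requires the local DNA to be unusually AT-rich, and here it is typical. A genome-wide promoter model would be practically the same model, so a second run against it has nothing to restore.

The student should keep the local background and read the result in the ordinary way. No AT-rich motif is enriched strongly enough for this search to detect in these windows, although rare or degenerate sites remain possible, as in any search.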